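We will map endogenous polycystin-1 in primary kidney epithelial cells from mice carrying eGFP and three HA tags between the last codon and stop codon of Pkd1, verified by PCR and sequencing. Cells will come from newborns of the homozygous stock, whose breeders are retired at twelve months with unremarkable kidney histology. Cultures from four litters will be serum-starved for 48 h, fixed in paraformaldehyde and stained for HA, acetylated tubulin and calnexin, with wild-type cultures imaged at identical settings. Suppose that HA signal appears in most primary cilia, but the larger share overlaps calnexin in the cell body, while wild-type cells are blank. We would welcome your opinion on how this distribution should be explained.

It helps to follow a PC1 molecule through these cells. It is made from its own locus, enters the endoplasmic reticulum, and must fold a very large ectodomain, undergo GPS cleavage and associate with polycystin-2 before leaving efficiently. Only a fraction reaches the cilium, a tiny compartment, so a snapshot should catch much of the protein still in the ER.

Could the bulky tag be holding it there? To explain the distribution, it would have to impair folding or export substantially. Yet every PC1 molecule in your homozygous mice carries it, and severe loss of function kills embryos, while substantial partial loss produces cysts. Breeding adults with normal kidneys at twelve months, together with signal in most cilia, argue strongly against this. A subtle effect remains possible, but is unlikely to create the pattern.

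The cells also experience dissociation, culture and two days without serum. That last step makes them quiescent and ciliated, which is the state you want. It could shift the balance between pools somewhat, but widespread ciliary delivery suggests that trafficking is working. Fixation then arrests the protein within minutes, far too quickly for a large ER pool to accumulate. Blank wild-type cells exclude ordinary antibody background and bleed-through from the two markers.

I would take the result as the normal steady-state distribution of endogenous PC1 in these cultures: a large ER pool, probably mostly immature or awaiting export, and a smaller mature pool in cilia. The ER majority implies neither mislocalisation nor that the ER is its main site of action. Your tag reports full-length protein and C-terminal products, so it says nothing about separated ectodomain. For independent support, run an HA blot after Endo H and PNGase F digestion, where you should see a substantial Endo H-sensitive pool alongside a resistant fraction that has passed through the Golgi.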